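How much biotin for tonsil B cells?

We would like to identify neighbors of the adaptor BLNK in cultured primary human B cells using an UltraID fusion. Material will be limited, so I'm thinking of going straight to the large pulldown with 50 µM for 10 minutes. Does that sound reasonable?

Best answer: Pilot it first. That pulse labels FLYRD18 cells but gives nothing clear in expanded human T cells, where 500 µM for 16 hours works with ZFP36L1. For B cells and BLNK, that remedy is only a candidate. Confirm expression, then blot cells given 50 or 500 µM for 10 minutes, 2 hours or 16 hours, at matched activation. Include UltraID-GFP and a briefly pulsed cell line carrying your fusion. Take the lowest, shortest treatment that preserves viability and clearly outlabels both untransduced and solvent-only transduced cells.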